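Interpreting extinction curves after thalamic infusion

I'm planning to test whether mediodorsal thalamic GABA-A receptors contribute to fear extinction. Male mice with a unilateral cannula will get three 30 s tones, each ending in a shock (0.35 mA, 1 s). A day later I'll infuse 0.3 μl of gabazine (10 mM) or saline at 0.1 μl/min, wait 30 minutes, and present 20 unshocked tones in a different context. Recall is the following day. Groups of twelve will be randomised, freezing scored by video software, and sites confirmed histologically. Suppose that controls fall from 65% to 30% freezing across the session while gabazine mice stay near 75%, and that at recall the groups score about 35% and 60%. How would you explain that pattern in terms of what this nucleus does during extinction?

The tempting explanation is that GABA-A inhibition in the mediodorsal thalamus shapes the signals that prefrontal cortex needs to learn that the tone is safe. Before accepting it, I would ask whether the drug could be producing immobility of its own, since video software cannot distinguish fear from behavioural arrest.

At this dose, that is a serious possibility. Gabazine blocks synaptic GABA-A currents at low micromolar concentrations, and 10 mM is roughly a thousand times what is needed for a near-complete block. Your 0.3 μl delivers 3 nmol. Even spread evenly through 30 μl of tissue, far more than the whole nucleus, that would be roughly 100 μM. Clearance will lower this, but after 30 minutes you should expect blockade well beyond the target, including neighbouring midline and intralaminar nuclei and possibly the habenula. Such strong disinhibition can cause abnormal thalamocortical rhythms, arrest or seizures, even from one side. Histology will locate the cannula without showing how far the drug went.

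A flat 75%, already above the controls' starting level, fits that state as well as it fits persistent fear. The 60% at recall is more informative because the drug should have largely cleared, and it suggests that little extinction was retained. However, a mouse that spent the session unable to process the tones normally would also remain afraid the next day.

I would run a dose series starting in the tens of micromolar, check pre-tone freezing and locomotion, and infuse unshocked mice, ideally with EEG. Then repeat the experiment at a dose that leaves baseline behaviour normal, including an off-target infusion group.

As designed, the pattern would show that a large thalamic dose of gabazine interferes with extinction training, but it would not tell you what the mediodorsal nucleus normally does during extinction.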